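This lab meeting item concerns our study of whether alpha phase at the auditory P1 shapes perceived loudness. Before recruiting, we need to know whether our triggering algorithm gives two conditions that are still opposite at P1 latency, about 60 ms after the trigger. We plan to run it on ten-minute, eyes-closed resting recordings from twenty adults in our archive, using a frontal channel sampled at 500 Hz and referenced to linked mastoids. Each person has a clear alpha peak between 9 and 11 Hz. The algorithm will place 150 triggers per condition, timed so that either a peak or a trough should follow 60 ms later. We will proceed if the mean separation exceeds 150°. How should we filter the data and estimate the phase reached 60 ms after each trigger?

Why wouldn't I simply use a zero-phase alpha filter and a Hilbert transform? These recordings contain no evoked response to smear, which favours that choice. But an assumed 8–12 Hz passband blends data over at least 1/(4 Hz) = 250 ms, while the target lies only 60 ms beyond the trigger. What lies within that span that could distort the answer? The triggers are only timestamps added to old recordings, so both sides contain the same ongoing activity. Everyone has a clear alpha peak, so there is a real rhythm to measure, and the later samples help show where it actually went.

Should the conditions stay opposite that long? A 1 Hz frequency error produces 360 × 1 × 0.06 ≈ 22° of drift, and moves both conditions the same way, leaving their separation largely intact.

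What would I do, then? I would let the algorithm place triggers using past samples only. Separately, I would filter each continuous recording with a zero-phase band-pass, widened to 7–13 Hz to accommodate everyone's peak, and take the Hilbert phase 30 samples after each trigger. I would compute each person's circular condition means and compare the average separation with 150°.

I would drop triggers within two seconds of either end, and report resultant lengths because opposite means can conceal scattered trials. I am confident in the method and fairly confident you will pass, although resting data cannot show what a real sound does to the rhythm.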